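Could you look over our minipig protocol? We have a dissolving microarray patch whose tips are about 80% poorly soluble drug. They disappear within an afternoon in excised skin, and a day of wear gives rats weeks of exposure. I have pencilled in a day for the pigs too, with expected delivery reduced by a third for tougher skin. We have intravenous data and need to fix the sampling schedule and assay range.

Make wear time the first thing you test. Tips like yours can need days to dissolve in a living minipig, possibly because little water reaches them. Anything still attached comes off with the patch, so your forecast could be more than twenty times too high.

1. Compare 24, 48 and 72 hours in live minipigs with your final patch and dressing. If you cannot run a pilot, make these arms of the main experiment.
2. Put every removed patch under a microscope, and measure drug in it, the dressing and a skin wipe. Check insertion depth by imaging if you can.
3. Collect blood immediately before and shortly after removal, then daily for a week, then weekly. Let the assay cover delivery from under 1% to about 60%.
4. Divide the area under the plasma curve per loaded dose by its intravenous equivalent to get the absorbed fraction. Drug missing from the patch is only an upper limit.

Adopt the shortest tolerated period that leaves no tips, a stable residual and continuing exposure. Two days is a thinly supported starting guess, so extend it if needles remain.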